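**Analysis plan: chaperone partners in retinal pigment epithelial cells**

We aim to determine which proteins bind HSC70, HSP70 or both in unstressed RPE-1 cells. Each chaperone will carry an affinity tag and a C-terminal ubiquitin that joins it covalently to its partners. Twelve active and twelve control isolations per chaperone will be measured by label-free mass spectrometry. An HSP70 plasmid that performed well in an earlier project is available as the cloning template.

Both baits and their ΔGG controls, which lack ubiquitin's terminal glycine pair, will carry K48R ubiquitin. We will sequence the inherited plasmid and rebuild it if residue 48 is lysine. Its earlier success is insufficient, because wild-type ubiquitin can spare HSP70 yet abolish essentially all HSC70 signal, creating false specificity. Only K48R datasets will enter the comparison.

K48-linked degradation is the presumed cause, and evidence is limited to one cell line. We will therefore confirm conjugate ladders and recovery of HOP, HIP and HSP90 before interpreting any difference.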